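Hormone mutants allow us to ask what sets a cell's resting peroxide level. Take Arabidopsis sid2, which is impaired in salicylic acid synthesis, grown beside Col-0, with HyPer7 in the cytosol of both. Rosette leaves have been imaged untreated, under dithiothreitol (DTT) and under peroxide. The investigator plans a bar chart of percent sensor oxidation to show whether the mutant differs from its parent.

A reductant does not guarantee a reduced sensor. DTT can oxidise HyPer7 in salicylic-acid-poor tissue, and separate DTT baselines then manufacture genotype differences. Because this is known from Nicotiana, test it in Arabidopsis by comparing 10 mM DTT with mock at three minutes in both genotypes.

If the mutant's ratio does not drop, express cytosol-targeted ascorbate peroxidase, withhold DTT, and use that baseline once it proves lower than an enzyme-free control. Alternatively, given comparable peroxide maxima, plot both genotypes between the Col-0 endpoints and mark the chart as wild-type-referenced.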